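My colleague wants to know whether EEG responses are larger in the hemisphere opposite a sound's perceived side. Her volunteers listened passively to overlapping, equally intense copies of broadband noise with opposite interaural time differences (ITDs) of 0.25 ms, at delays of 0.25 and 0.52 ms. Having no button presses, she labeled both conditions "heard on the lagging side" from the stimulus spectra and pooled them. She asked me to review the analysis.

The customary shortcut lets levels at 500–750 Hz decide, ignoring whether other frequencies agree. Check the full spectrum before labeling. At 0.25 ms, delay equals ITD and levels consistently favor the lag, so that label stands. At 0.52 ms they alternate, so relabel it "leading side." The overlap itself supports the lead despite neutral average phase, plausibly because hearing emphasizes ITDs during within-band envelope rises. Pooling as she did could cancel a real hemispheric difference. She should confirm both labels with a brief listening check, then recompute.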